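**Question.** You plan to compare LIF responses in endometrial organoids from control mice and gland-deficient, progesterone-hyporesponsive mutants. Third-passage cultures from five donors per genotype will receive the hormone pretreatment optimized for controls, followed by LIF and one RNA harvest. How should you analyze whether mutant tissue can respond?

**Model answer.** No analysis of one time point, chosen for healthy samples, distinguishes slower preparation from lost capacity. Brain slices from aged rats, for instance, seem poor at weakening synapses a few hours after cutting, but nearly catch up later.

Here, unfinished hormone priming could make responsive mutants look unresponsive. This is untested in organoids, but in such mice LIF can fail on day 4 of pregnancy and restore attachment on day 5.

Therefore add LIF after the standard pretreatment and after one, two and three times as long again, with vehicle controls. Track Ihh to find when priming plateaus, and test the genotype-by-duration interaction with donors as replicates. Confirm any recovery in mice by dosing at their own receptive time, using induced diapause to test whether longer priming also restores decidualization.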